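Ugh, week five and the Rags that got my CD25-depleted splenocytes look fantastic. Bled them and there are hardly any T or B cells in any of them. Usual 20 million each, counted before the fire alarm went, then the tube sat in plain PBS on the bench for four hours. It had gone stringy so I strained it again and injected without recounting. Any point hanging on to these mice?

Probably not for this experiment. The strings were DNA from cells dying during four hours in plain PBS, and straining removed the live cells trapped in them too, so the mice likely got far fewer than 20 million. A good transfer would be obvious by week five. A few surviving T cells could still cause late colitis, but the unknown dose would make it hard to interpret.

1. Make sure wild-type blood stained properly with the same panel. If you didn't include any, rebleed a couple alongside a control.
2. If the result holds, end the cohort, checking spleen and mesenteric nodes in two mice if you want confirmation. Don't reinject them or reuse them as naive Rags, since they may carry donor cells.
3. Repeat with fresh recipients at your usual dose. Hold the cells on ice in medium with 2 to 10% serum, then wash into cold PBS just before injecting.
4. Recount after the final strain, looking for at least 85% viability, and start again if the suspension is badly stringy.
5. Bleed at two to three weeks to catch a failure sooner.

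Nothing here suggests your normal protocol needs changing. Just park the tube on ice before you start counting, so it's already safe if you have to walk out.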